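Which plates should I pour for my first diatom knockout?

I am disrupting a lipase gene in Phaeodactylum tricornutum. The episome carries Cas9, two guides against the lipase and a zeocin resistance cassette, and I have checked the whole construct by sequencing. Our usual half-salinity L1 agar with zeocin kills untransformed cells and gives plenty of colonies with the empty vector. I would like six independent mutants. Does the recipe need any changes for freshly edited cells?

Best answer: Both of your guides target the lipase, and your marker is zeocin resistance, so the cells you want will still have working adenine phosphoribosyltransferase (APT). Pour your usual plates.

The recipe does need attention when people knock out APT in this diatom and select on 10 µM 2-fluoroadenine. In that case, including 5 µg/ml adenine brings back substantially more knockouts while unedited cells still die. You are neither disrupting APT nor using that drug. Adenine at that dose harms cells with normal APT, so adding it could cost you transformants.

Give the cells their normal recovery period, spread them on zeocin at a few densities, and run untransformed and empty-vector controls alongside. The first control should stay clear, and the second will tell you whether delivery worked.

When colonies appear, amplify and sequence the lipase target. Growth on zeocin indicates that a colony carries the marker, but it does not establish editing. Restreak any colony with mixed sequences, and confirm that both alleles are disrupted before counting it among your six.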